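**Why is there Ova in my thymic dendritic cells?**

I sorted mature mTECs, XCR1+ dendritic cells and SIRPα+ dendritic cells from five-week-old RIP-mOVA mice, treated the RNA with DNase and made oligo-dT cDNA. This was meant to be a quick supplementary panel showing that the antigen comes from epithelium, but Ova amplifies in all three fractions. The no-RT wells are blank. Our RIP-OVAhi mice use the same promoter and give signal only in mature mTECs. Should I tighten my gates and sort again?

A cleaner sort probably won't remove it. Expect RIP-mOVA to give signal across several antigen-presenting subsets, because a shared promoter does not guarantee a shared pattern.

First calculate 2^(−ΔΔCt) for Ova and Epcam, with mature mTECs as calibrator. Relative Ova far above relative Epcam argues against epithelial carryover.

The test that matters most is which strand you amplified. Oligo-dT copies polyadenylated antisense RNA too, giving the same PCR product despite DNase and blank no-RT wells. Split each RNA into three reverse transcriptions: reverse primer for sense, forward primer for antisense, and enzyme without primer for background. Use tagged primers if that background is substantial, and include nontransgenic cells. From standard curves, estimate sense (S) and antisense (A) copies above background, then report S and S/(S+A). Confirm by in situ hybridization for sense RNA with cell markers.

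Antisense is only a plausible explanation, and the assay needs validating in your hands. Your dendritic cells might really express OVA. Claim transfer only if they lack sense transcript yet stimulate specific T cells without added peptide.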